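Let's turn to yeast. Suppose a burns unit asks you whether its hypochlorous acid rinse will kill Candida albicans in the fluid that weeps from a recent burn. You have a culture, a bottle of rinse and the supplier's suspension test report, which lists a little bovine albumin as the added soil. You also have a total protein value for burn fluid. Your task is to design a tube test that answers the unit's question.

Most of you would top up the albumin until the protein figures matched. But chlorine responds to what that material is made of. Exudate carries protein fragments, which probably react more readily than folded albumin. A light albumin soil therefore makes the rinse look too good, and a heavy soil with red cells can make it look too poor.

So bring peptides in with the inoculum. Suspend your yeast in sterile broth containing, per litre, 15 grams of casein peptone, 5 of soy peptone and 5 of salt, at pH 7.2. Add one millilitre to one millilitre of albumin at 3 grams per litre. After two minutes, add eight millilitres of rinse. That leaves 2 grams of peptone and 0.3 grams of albumin per litre. Neutralize and count at one, five and fifteen minutes, with both standard soils alongside.

Support for this recipe is modest and comes from bacteria. For Candida, check it against equally diluted, sterile-filtered burn fluid where killing is only partial. And make no promises about biofilms, bleeding or undiluted fluid.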